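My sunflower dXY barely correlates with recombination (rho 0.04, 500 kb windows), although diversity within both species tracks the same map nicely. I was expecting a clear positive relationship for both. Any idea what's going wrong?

Quite possibly nothing is wrong. Diversity within each species reflects relatively recent linked selection, whereas dXY reflects ancestral diversity plus mutations accumulated since the split. It can be nearly flat if the ancestral pattern was weak or has been swamped by mutation rate variation. Your diversity results also suggest that the map and window size are fine.

I would first check the denominator. dXY needs to count invariant sites callable in both species and handle missing genotypes, as pixy does with an all-sites VCF. Plot it against callable fraction, then mask repeats and unusually deep sites. Collapsed paralogues in sunflower's repetitive, low-recombination regions can inflate divergence and cancel a positive trend.

Next, plot dXY along the chromosomes. Sunflowers hybridise readily, and gene flow tends to lower divergence most where recombination is high, while large inversions can preserve old, divergent haplotypes where it is low. Rerun without known inversions, and check whether fd rises with recombination if you have suitable populations and an outgroup. Dividing dXY by outgroup divergence will also help show whether mutation rate is masking a trend.

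If it stays flat, report it with a block bootstrap interval alongside the diversity correlations. Don't switch to FST or net divergence to get a signal, since both depend on within-species diversity and would inherit its relationship with recombination.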